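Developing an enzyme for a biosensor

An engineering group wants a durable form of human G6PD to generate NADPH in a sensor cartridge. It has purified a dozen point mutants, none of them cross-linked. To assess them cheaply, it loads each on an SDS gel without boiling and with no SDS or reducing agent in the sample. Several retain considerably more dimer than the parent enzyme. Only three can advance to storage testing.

Persistence on this gel is a poor guide to durability. When structural NADP+ binding is compromised, even by a distant mutation, G6PD can form a dimer that resists dissociation despite being thermally unstable and nearly inactive. This species travels behind normal dimer. Sound enzyme, by contrast, runs a little over two-thirds monomer.

Use the gel to identify likely failures. Prepare mutants and wild type under identical conditions on at least three separate occasions. Quantify monomer and each of the three possible bands near 116 kDa, keeping the slowest apart from its neighbors. Correct for background and divide each value by the total of all four. Compare the fractions with wild type using one-way ANOVA and Dunnett's test, and flag any mutant that has traded monomer for slowest dimer. Choose among the remainder by specific activity and thermostability.

Agreement between laboratories is incomplete, and stabilizing a normal oligomer can be useful. Before discarding a flagged mutant, therefore, measure its activity, look for missing tetramer by size exclusion, and confirm that complete denaturation abolishes the shift.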